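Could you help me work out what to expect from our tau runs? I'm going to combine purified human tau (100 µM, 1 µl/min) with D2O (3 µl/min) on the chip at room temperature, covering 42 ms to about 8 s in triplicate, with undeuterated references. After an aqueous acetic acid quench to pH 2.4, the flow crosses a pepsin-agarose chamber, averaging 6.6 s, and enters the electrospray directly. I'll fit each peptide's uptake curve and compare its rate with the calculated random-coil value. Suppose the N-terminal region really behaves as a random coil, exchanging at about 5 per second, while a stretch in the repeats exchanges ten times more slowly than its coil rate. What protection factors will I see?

The protection factor is the calculated coil rate divided by the observed rate, so start with whether your time window captures both curves. At 5 per second, the N-terminal region has a half-time of about 0.14 s. It will be roughly 19% exchanged at 42 ms and essentially complete by 1 s. If the repeat stretch has a similar coil rate, it will exchange at about 0.5 per second, with a half-time of 1.4 s, and be about 98% complete at 8 s. Both are well covered. Your 1:3 mixing gives 75% D2O, which sets the maximum uptake.

One might worry that deuterium lost after the aqueous quench would make tau look more protected, especially without cooling. However, pH 2.4 is near the minimum for amide exchange, where typical backbone half-lives at room temperature are roughly several minutes or longer. A 6.6 s digestion followed directly by electrospray should therefore cost only a few percent of the label at most for typical retained amides. The first residue or two of each peptide lose their label much faster and are conventionally left out of the count.

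Moreover, every labelling time passes through the same quench and digestion, so a given peptide loses about the same fraction at each point. That lowers the height of its curve while leaving the rate essentially unchanged. With both curves reaching or approaching their plateaus, you can fit amplitude and rate separately, and back-exchange will not materially affect the ratio.

With coil rates calculated for your labelling pD and temperature, you should see protection factors of about 1 in the N-terminal region and about 10 for peptides lying within the protected repeat stretch.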